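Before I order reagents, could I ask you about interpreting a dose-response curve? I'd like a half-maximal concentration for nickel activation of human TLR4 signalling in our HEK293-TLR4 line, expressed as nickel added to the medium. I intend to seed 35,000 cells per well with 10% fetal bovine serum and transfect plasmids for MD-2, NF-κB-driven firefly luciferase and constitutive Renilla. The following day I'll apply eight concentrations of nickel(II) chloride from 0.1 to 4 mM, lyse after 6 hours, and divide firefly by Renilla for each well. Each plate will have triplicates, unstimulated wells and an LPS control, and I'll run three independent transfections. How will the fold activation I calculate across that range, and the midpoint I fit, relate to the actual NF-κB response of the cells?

The first thing I'd weigh is toxicity, because millimolar nickel can injure cells and your ratio depends on a stable reference. Simple cell loss removes both luciferases and largely cancels out. Distortion requires them to change differently, for example if Renilla halved while firefly held steady, doubling the apparent activation. However, much of the Renilla will have accumulated before treatment, and six hours in 10% serum is a short exposure compared with the day or more over which nickel toxicity usually becomes pronounced. Some suppression at the highest doses is plausible, but enough to create or substantially shift the curve is unlikely. Your raw Renilla readings will show whether it happens.

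Nickel carried into the lysate could also inhibit firefly luciferase. Removing the medium and adding lysis and assay buffers dilutes it greatly, and a gentle rinse should bring it down to roughly low micromolar levels, against millimolar magnesium in the assay. I wouldn't expect that to shape the response. Binding to serum and medium components will lower free nickel, but you have defined your midpoint as nickel added, so this is part of the quantity you want.

I'd expect your fold activation to track the cells' NF-κB transcriptional response, accumulated over six hours, and the fitted midpoint to be a fair half-maximal added concentration for these conditions. It will probably lie somewhere from several tenths of a millimolar to around one millimolar, as a rough estimate. Go ahead and order the reagents. When fitting, check that the curve reaches a plateau, and leave out a top dose if Renilla falls markedly or the response turns downward. Report the result as an EC50 for added NiCl₂ at six hours in 10% serum.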